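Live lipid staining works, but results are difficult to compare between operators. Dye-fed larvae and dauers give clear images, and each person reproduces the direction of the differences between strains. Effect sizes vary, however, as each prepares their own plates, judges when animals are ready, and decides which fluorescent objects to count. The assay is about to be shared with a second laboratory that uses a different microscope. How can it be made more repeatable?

Write one shared protocol that removes those three judgement calls, starting with object counting.

- Use one segmentation script with a fixed intestinal region, size limits and threshold rule, run blind.
- Define what counts at each stage. With fed C1-BODIPY-C12, bright objects are mostly gut granules in late larvae but lipid droplets in new daf-2 dauers. Check your dye and stages in a granule-deficient mutant such as glo-4, where droplets persist.
- Prepare plates centrally, fixing the dye lot, concentration, bacterial density and plate age.
- Synchronise by a two-hour egg lay, fix the temperature, and stage by anatomy or time since dauer entry. Load dauers before they stop feeding.
- Match pixel size and optical section between microscopes, avoid saturation, and check with fluorescent beads.
- Include unstained, wild-type and high-fat controls each session, reporting effects relative to wild type over at least three independent batches.

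Before transfer, have everyone analyse the same images, then image one shared batch. This separates scoring from imaging differences, and remaining variation points to preparation.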